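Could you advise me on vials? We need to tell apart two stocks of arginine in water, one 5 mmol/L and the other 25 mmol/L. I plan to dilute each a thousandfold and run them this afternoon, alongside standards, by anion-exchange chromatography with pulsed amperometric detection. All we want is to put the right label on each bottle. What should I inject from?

Electrode aging is the usual worry, but your standards run the same afternoon.

You will be reading a barely retained peak, and whatever emerges with it gets counted too. Brain blots have this trouble when full-length amyloid precursor protein runs with its secreted form and inflates the estimate. In your method, unwashed glass adds roughly 0.6 µmol/L of apparent arginine at once, and 2.5 after a refrigerated week.

To mislead you, though, that addition would have to rival the gap between your candidates. They will be 5 and 25 µmol/L in the vial, so even a week's growth couldn't reverse them. Use your ordinary vials, glass included, and label the stock with the larger peak 25 mmol/L.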